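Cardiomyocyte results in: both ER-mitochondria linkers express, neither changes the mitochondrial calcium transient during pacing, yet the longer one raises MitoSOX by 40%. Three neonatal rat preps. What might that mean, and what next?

My best bet is that the longer linker causes modest mitochondrial stress or changes dye loading, independently of beat-to-beat calcium. I wouldn't call it superoxide yet, because MitoSOX accumulation also depends on membrane potential and mitochondrial mass. First check that the rise appears in all three preps and at matched linker expression, counting each prep as one replicate.

If the oxidation is real, there are three main explanations. The longer linker may form contacts that raise resting matrix calcium, which ΔF/F0 transients would hide. It may alter redox signalling or lipid exchange at contacts without involving calcium. Or the protein itself may stress the outer membrane, regardless of tethering. The unchanged transients could also mean that neither linker adds much to the native contacts, since expression alone doesn't prove tethering.

Next, I'd compare both linkers with empty vector and an expression-matched long construct lacking its ER anchor. Load MitoSOX at about 1 µM for 10 to 15 minutes, exclude cells with nuclear staining, and use antimycin A as a positive control. In sister wells, measure potential with 10 to 20 nM TMRM, finishing with FCCP, and assess mass by TOM20 staining. Confirm oxidation with matrix-targeted roGFP2-Orp1, if your linker's tag leaves that channel free. Record both at rest and during pacing, and score only myocytes, since fibroblast content varies between preps.

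Higher TMRM or mass with unchanged roGFP points to dye loading. If the anchorless control also raises oxidation, suspect expression stress and lower the dose. If only the complete tether does, measure resting calcium with a ratiometric sensor and try MCU knockdown, which is more dependable than Ru360 in intact cells. Losing the rise would implicate calcium uptake, while keeping it would favour another contact function.

Before attributing anything to spacing, use the TOM20 images to compare how much of each construct reaches mitochondria and where those mitochondria sit, since changing a linker may alter either at equal expression. Then measure contact extent and gap width by EM. It's also worth checking that isoprenaline, at around 100 nM, increases your mitochondrial calcium signal, because a sensor near saturation would hide an effect of either linker.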